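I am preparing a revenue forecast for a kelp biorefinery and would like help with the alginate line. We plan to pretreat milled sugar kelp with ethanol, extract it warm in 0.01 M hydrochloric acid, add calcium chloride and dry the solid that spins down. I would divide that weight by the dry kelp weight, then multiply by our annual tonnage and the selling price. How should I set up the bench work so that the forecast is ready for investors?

Find out how much of that solid is alginate before you put a price on it. Crude pellets from this extraction measure about 5% mannuronic acid or less, although it is one of alginate's two building blocks, and they hold more fucose, the marker for fucoidan. Their weight is likely to inflate your revenue. Some alginate also stays in the liquid until ethanol is added. You cannot simply scale the forecast down to 5%, since that figure omits guluronic acid and any hydrolysis losses.

1. Mix three portions of extract 1:1 with 2% w/v CaCl₂, leave them overnight at 4 °C and centrifuge.
2. Sample each supernatant, then add four volumes of ethanol and collect the second precipitate.
3. Wash half of each calcium pellet. Measure dry mass and ash for both halves, and dry and weigh the ethanol precipitates.
4. Hydrolyse the samples beside a known alginate. A recipe to adapt is 3 mL of 72% w/w sulfuric acid per 0.3 g for one hour at 30 °C, then dilution to 4% and one hour at 121 °C.
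5. Neutralise, and measure fucose and both uronic acids in solids and supernatants by anion-exchange chromatography with pulsed amperometric detection. Elute the uronic acids with 150 mM sodium acetate in 60 mM NaOH.
6. Divide each uronic acid mass fraction by its recovery from the known alginate, and add the two.

If the pellet remains poor in alginate or uronic acids remain dissolved, try this calculation first: yield (%) = 100 × precipitate dry mass × corrected uronic acid fraction × 0.907 ÷ dry kelp mass. The 0.907 converts free acids to polymer. Sum both precipitates, allowing for the portions you sampled.

I would change my mind about weighing if the washed pellet proved nearly all calcium alginate, with little left dissolved. Until you have those analyses, book no alginate revenue against the pellet weight.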